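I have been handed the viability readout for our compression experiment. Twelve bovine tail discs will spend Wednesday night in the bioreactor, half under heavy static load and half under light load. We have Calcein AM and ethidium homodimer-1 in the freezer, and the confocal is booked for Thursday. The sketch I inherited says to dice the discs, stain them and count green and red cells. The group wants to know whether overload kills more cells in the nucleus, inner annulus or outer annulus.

I should digest the pieces briefly with collagenase before staining, and run a fresh live control for every region. Even in small pieces, Calcein AM can miss living outer annulus cells, probably through poor penetration, while ethidium still labels dead ones. Tissue that is about 90% alive can read a few percent. The nucleus suffers less, so I would blame loading for a regional staining failure. A dead control cannot warn me, because it should lack green anyway.

On Tuesday I will snap-freeze a spare disc in liquid nitrogen and thaw it at 37°C, twice, then hold it in PBS at 56°C for 24 hours. Freezing at −20°C can leave calcein signal. On Thursday I will dissect a fresh disc and treat everything alike.

1. I remove bone and cut 3–5 mm pieces, keeping the three regions apart.
2. I incubate them in 1 mg/mL Collagenase P in serum-free, high-glucose DMEM for 1 hour at 37°C.
3. I move them to 1 mL of serum-free DMEM with 6.3 µM Calcein AM and 0.8 µM ethidium homodimer-1 for 1 hour at 37°C in darkness.
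4. I wash twice, coverslip in PBS and image immediately. Both controls determine my fixed settings, since live tissue alone would tempt me to underexpose red.
5. I count at least three fields per piece, away from cutting damage, and calculate 100 × green/(green + red).

Every fresh region should exceed roughly 85%, and the killed disc should be near zero. If fresh annulus reads low, I must sort out penetration before comparing loads.

Digestion might also remove dead cells and flatter the result. The evidence against that is limited, so I will compare red counts in killed pieces with and without enzyme.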